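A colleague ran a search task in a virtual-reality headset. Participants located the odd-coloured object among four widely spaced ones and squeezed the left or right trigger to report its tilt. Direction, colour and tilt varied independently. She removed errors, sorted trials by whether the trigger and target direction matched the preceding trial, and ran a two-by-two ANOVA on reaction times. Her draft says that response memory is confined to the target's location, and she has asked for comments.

Go back to the unfiltered logs and extend the history to about eight trials. A response can give no benefit elsewhere on the next trial yet give some later, so even a precise null in this ANOVA would not support the draft's claim.

For each lag k, set R_k to +0.5 for the same trigger and −0.5 otherwise. Enter all lags in a mixed regression with location history, its interaction with R_k, and colour repetition. Contrast the different-location benefit at lag one with its average over a window fixed beforehand, such as lags two to five. Keep the word "confined" only if both estimates rule out a worthwhile effect.

Next, summarise response history as Σ R_k λ^(k−1) g(d_k), with retention λ between zero and one and angular separation d_k. Fit each participant by maximum likelihood with g constant, g zero except at the same location, and g = exp(−d/σ). Compare AIC, then overlay predicted and observed lag profiles, since the winner may still mistime transfer. Delayed transfer has little evidence behind it so far, and her conclusion may survive.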